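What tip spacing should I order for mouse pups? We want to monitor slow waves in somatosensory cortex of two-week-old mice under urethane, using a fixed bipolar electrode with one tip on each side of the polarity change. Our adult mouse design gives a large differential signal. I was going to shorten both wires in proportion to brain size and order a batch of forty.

Best answer: Map the depth profile before ordering, because both shortened tips could land on the positive side and largely cancel.

In hindlimb cortex of urethane-anaesthetised rats, adult delta reverses near 400 µm and peaks negatively in layer V. At days 14–16, it reverses gradually around 750–900 µm, in layers IV–V, and is most negative in VI. The layers already have roughly adult thickness, but middle-layer synaptic currents are immature. Scaling down therefore moves the tips the wrong way.

That evidence is limited and comes from rats, so measure your own depths. Record several age-matched mice with a linear probe spanning the cortex and a neck reference. Align to the pia, calculate mean squared voltage at 0.5–3 Hz for each contact, and find the trough with opposite wave signs on either side. Take the median depth and note its spread. Put one tip well above that range and the other in the strong negativity below it, checking layers against shrinkage-corrected tracks. Expect weaker signals and possibly a broad minimum.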